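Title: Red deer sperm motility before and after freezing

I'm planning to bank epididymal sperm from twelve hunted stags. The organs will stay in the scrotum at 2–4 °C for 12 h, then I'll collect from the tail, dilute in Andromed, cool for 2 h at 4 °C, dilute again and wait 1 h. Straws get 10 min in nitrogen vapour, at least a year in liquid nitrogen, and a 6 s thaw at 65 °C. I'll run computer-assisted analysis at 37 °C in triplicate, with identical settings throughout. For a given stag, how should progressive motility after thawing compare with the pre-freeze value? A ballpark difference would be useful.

Let's follow a sperm cell from the stag to the counting chamber. We start in the epididymal tail, where it is mature, quiescent and surrounded by fluid suited to storage. Could 12 h of refrigeration damage it before we collect it? Its oxygen supply has stopped, but the scrotum cools slowly, limiting cold shock, and its energy demand falls with temperature. To change our comparison, this wait would have to leave little motility to lose or make the membranes much more fragile. Deterioration on that scale generally takes days, so we expect only a small effect, provided the organs are chilled promptly and never freeze.

Next, dilution and warming let the cell start swimming. If we measured it while still cold or dormant, we could underestimate the baseline and hide the freezing loss. However, activation takes minutes, so a consistent 5 to 10 min at 37 °C before both readings should suffice. During the three hours of cooling and equilibration, glycerol enters and the extender's phospholipids help protect its membranes.

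The main injury comes in the vapour. Ice grows outside the cell, solutes concentrate, and it shrinks while its membrane lipids rearrange. A year under liquid nitrogen adds essentially nothing. On thawing, it swells again, but six seconds is too brief for a standard straw's contents to approach 65 °C. Some cells rupture, and others survive with damaged mitochondria or flagella and no longer swim progressively.

We should therefore expect lower progressive motility after thawing in essentially every stag. As a rough estimate, half to two-thirds of the pre-freeze value will remain, so 40% would become about 20 to 27%, a loss of around 15 to 20 percentage points. Individual stags will vary, but the decline should mainly reflect freezing and thawing.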